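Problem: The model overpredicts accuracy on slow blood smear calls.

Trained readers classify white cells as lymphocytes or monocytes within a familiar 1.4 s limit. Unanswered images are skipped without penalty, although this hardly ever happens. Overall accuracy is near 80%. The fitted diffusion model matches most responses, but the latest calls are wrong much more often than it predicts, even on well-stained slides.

Let the model's decision bounds collapse over time, keeping drift variability. Even a harmless time limit can make readers settle for progressively less evidence. Expect rare skips and accuracy sliding to about 50% at the limit, however good the stain, whereas fixed bounds predict a plateau above chance. Support comes from motion tasks and varies between labs, so verify it locally. Evaluate a piecewise logistic fit of accuracy at 1.4 s, since the slowest bin reads too high, and see which model reproduces both that value and the skip count.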